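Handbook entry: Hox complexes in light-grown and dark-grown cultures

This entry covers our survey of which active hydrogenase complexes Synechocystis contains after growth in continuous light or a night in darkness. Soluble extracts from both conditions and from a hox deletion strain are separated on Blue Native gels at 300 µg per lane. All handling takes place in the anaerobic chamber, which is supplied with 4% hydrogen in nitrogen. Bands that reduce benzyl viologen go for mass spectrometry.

The chamber's 4% hydrogen supplies only about 30 µM of substrate, which can leave even a major complex unstained.

1. Seal the gel in anoxic buffer with 1 mM benzyl viologen, because oxygen spoils the stain.
2. Flush with 100% H2 at a vented station and keep that atmosphere throughout, because some forms need high hydrogen.
3. Photograph without opening until no new bands appear, so that slow forms are counted.
4. Stain a matched duplicate under chamber gas for comparison only, because its missing bands need not mean missing complexes.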